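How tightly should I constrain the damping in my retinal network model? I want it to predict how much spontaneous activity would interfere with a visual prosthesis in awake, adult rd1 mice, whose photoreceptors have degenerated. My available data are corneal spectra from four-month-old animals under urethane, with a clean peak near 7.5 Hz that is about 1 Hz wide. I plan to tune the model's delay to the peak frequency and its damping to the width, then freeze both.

Don't freeze either yet, because both targets depend on the anaesthetic. At the cornea of adult rd1 mice, the sharp 7-8 Hz peak belongs to urethane recordings. Under ketamine/xylazine, the peak lies at roughly 10-15 Hz and is about five times wider. Your fit would build urethane's values into the delay and damping, and every prosthesis prediction would inherit them.

Simply swapping datasets won't settle this. Urethane might slow and sharpen the waking rhythm, or ketamine/xylazine might speed and broaden it, and which is nearer remains unresolved.

Obtain corneal recordings from awake four-month-old rd1 mice in darkness, along with a healthy control, while logging heartbeat and breathing. Average the spectra of five-second epochs and fit the log power with a background plus Gaussian peaks. Discard peaks that follow pulse or respiration, and don't attribute to degeneration any that the control shares.

Meanwhile, label your present fit as a model of the urethane condition. Fix the delay and damping for your prosthesis predictions from the awake centre and width.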